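Does carrying a molecule prove that you made it?

When antibody-secreting cells are loaded into tiny open capture particles, stray antibody crosses the shared liquid and sticks to other cells' particles. Cells that never secreted that antibody then score as producers.

Likewise, natural killer cells cultured with activated T cells acquire the T cell marker CD3 through contact. A flow cytometry rule that rejects everything bearing CD3 then discards genuine killer cells. In both cases, a marker changes hands before it is read.

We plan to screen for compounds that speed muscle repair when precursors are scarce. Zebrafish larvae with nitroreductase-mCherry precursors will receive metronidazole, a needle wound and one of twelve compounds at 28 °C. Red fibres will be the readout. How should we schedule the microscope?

Here too, a marker has an opportunity to move before scoring.

| Case | Source | Recipient |
|---|---|---|
| Antibody | Secreting cell | Another cell's particle |
| CD3 | T cell | Killer cell |
| mCherry | Dying precursor | Injured fibre, probably |

A same-day count could therefore reward a compound for repair that never happened.

Wounding after ablation can briefly turn existing fibres red without fusion, so you need each fibre's history. Schedule stacks of the same myotomes before wounding, a few hours afterwards and daily for three days. Exclude previously red fibres and those that redden early and fade. Rank compounds by lasting new label, expected from about one to two days, setting that window with unablated larvae.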